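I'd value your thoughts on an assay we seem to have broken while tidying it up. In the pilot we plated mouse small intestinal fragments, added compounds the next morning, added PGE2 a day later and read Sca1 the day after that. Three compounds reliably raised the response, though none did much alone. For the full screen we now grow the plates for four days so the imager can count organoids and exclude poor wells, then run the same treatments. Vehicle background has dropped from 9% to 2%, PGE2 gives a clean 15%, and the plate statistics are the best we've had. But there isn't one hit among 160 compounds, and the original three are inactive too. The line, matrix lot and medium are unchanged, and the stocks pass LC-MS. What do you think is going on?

I think the four-day wait removed the state your compounds act on. Freshly broken fragments are in a transient, YAP-driven injury response, which lasts roughly 72 hours and then declines. Your background falling from 9% to 2% fits that. The compounds probably sustain this response without being able to start it, so they have little to act on by day four. PGE2 works at either age, so a clean PGE2 response doesn't show that you can detect enhancers.

That mechanism still needs checking for your compounds, and two other explanations are worth testing:

- Larger, sealed organoids may get less exposure, particularly if the targets are apical or the compounds are pumped out. Higher doses may restore activity.
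- The PGE2 dose may now be saturating, with 15% the ceiling for older organoids. Titrate it and screen at roughly a third to half of the maximal response.

From one split, compare dosing on day one, on day four, and the morning after re-fragmenting day-four organoids. Test vehicle and your three compounds across a few doses, with and without PGE2, giving every arm fresh medium at dosing and equal exposure times. Rescue by re-fragmenting would support the injury explanation, although it also improves access, so check whether baseline Ankrd1 and Clu track the response. Stain untreated wells for nuclear YAP daily through day four to locate your window. If day one fails too, look at changes in dispensing, plates or imaging.

For the screen, return to the pilot timing and count fragments just before dosing, or exclude wells afterwards using those pretreatment images. Handle the higher background with age-matched controls, scoring enhancement in each replicate as (combination − PGE2 alone) − (compound alone − vehicle). Put a pilot hit on every plate and calculate your statistics from PGE2 plus that hit versus PGE2 alone. Treat all 160 compounds as untested in the early window, and rerun them from day one before changing doses or discarding any.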